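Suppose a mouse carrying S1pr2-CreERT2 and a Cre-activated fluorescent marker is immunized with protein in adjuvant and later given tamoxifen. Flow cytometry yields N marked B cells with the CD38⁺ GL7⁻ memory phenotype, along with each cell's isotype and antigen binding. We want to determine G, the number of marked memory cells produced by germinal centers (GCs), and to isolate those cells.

The driver acts both in GC cells and in activated cells that become memory directly. Hence N = G + D, where D counts the direct route. D can roughly equal G, and postponing tamoxifen does not remove it, because both routes keep operating.

An extra gate retaining fractions a of G and b of D gives purity aG/(aG + bD). For switched isotypes, b is tiny but a is under one half, so that gate supports conclusions only about switched memory. For antigen bait, b can exceed a, lowering purity.

We need a property that most GC progeny share and most direct progeny lack, and extensive division qualifies. Once synthesis of a stable fluorescent histone stops, its signal after n divisions is F = F₀/2ⁿ. Four divisions leave one sixteenth. The procedure follows from this.

1. Combine S1pr2-CreERT2 and Rosa26-LSL-ZsGreen with Vav-tTA and Col1a1-tetO-H2B-mCherry. Avoid tdTomato, which spills into the mCherry channel.
2. Stop synthesis on day 6 with 2 mg intraperitoneal doxycycline, maintained for six days at 1 g/L in drinking water with 5% sucrose.
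3. Give tamoxifen by gavage on day 9 and collect tissue on days 12–19. Move all dates together for later output.
4. Apply B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710, with viability dye, CD4, CD8, NK1.1, and F4/80 in a near-infrared dump channel.
5. Obtain N from live, dump-negative singlets that are B220⁺ CD38⁺ GL7⁻ ZsGreen⁺.
6. Calibrate within each mouse, taking follicular cells as high and CD38⁻ GL7⁺ CD95⁺ cells as low, meaning at least four divisions.
7. Without further gates, collect low cells to estimate G and high cells to estimate D.

The estimate is approximate because some activated cells also divide extensively, especially in strong extrafollicular responses. Laboratories have not all reached the same findings, so test the assumptions in your system. GC cells should be nearly all low, high memory should rarely be switched, and low memory should show more mutations and greater CD80 and PD-L2 expression.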